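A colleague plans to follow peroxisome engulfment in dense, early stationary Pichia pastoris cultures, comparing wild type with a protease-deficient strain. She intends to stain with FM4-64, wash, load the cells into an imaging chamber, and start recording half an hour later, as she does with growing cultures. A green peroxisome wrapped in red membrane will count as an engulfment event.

The staining needs a pilot. In Saccharomyces cerevisiae, FM4-64 delivery reportedly slows in early stationary phase, when pep4Δ cells lag behind wild type and many remain incompletely labelled at 3 h. Pichia may differ, but a similar delay could make dye outside the vacuole resemble engulfing membrane.

She should try 2 µM for 5 min, wash, and chase for 3 h, then count clean rims versus surface or punctate signal in equally aged cultures of both strains. I recommend recording with FM4-64 if nearly all cells label cleanly, and with a validated membrane marker otherwise.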